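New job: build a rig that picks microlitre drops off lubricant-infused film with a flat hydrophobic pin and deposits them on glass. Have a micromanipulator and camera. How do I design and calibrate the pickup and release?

Design around receding angles, because a slowly stretched drop mostly stays on the surface with the lower one. You want the film highest, the pin intermediate and the glass lowest. Infused films let drops slide easily but still resist vertical pull-off.

Assuming water, I'd start with 2 µL drops and pins 1, 1.5 and 2 mm across, with sharp edges and a receding angle around 70 to 85°.

- Level the film, align the pin face, and film side-on with an LED backlight in a humid enclosure.
- For pickup, lower until the drop covers the face, pause a second, and retract at about 0.05 mm/s.
- For release, touch clean glass, let the drop spread, and withdraw equally slowly, since speed encourages splitting.
- Calibrate by varying pin size, compression and speed, with ten transfers each. Measure delivered volume and residue from the silhouettes, or check by weighing batches.

Oil can cloak the drop and reach the pin, where it may form a ridge that holds the contact line, helping pickup but hindering release. This depends on the pin's coating, so recheck its receding angle after use. Drain the film well and run fifty consecutive transfers to set a cleaning interval. Expect some oil on the glass too.

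If pickup fails, use a wider or less hydrophobic pin. If release fails, plasma-clean the glass or use a narrower pin. If no size does both, a hydrophobic capillary with gentle suction and pressure is more forgiving.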